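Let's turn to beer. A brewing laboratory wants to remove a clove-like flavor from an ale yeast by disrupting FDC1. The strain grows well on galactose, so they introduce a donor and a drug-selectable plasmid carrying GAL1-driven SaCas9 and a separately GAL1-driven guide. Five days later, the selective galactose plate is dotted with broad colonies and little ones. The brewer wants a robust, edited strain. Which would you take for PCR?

Take the little ones. Vigor misleads you here because GAL1 appears twice on that plasmid. When the copies recombine, cells likely keep their drug resistance but lose the ability to edit, and they race ahead. Cells doing the editing fall behind, although the flavor change itself needn't cost them anything.

So genotype about ten small, uncrowded colonies with primers outside the donor arms, plus a few broad ones to check the pattern in this strain. Sequence the positives, and judge robustness only after the plasmid is gone.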